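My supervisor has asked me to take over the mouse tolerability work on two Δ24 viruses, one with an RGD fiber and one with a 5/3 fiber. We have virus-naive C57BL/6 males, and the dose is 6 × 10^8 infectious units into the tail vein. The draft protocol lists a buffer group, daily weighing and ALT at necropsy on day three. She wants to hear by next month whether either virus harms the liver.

Day three covers the potentially serious damage linked to viral gene expression, so I'll keep it. But capsids can kill Kupffer cells within an hour, and the accompanying enzyme rise may be gone by necropsy. My main change is therefore to add a 12-hour bleed for everyone, buffer included.

Could I then drop day three? No. Some Δ24 vectors cause only an early rise in BALB/c mice, but that evidence is limited and other labs' results are mixed. C57BL/6 Kupffer cells also take up less virus. I'll check with a small buffer-controlled pilot at 6, 12, 24, 48 and 72 hours, staggering mice to respect blood limits.

ALT might not distinguish the viruses early, so I'll add AST and LDH, remembering that LDH is nonspecific. I also need particle counts to compare capsid loads.

I'll write down humane endpoints, stay by the cages for the first half hour, and monitor until necropsy. Each time gets its own ANOVA with Dunnett's test against buffer, read alongside weights and signs.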